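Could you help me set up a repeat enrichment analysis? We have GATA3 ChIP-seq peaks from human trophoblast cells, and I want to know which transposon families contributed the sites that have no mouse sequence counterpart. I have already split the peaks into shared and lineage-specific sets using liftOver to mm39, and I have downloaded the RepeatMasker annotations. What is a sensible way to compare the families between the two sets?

Rebuild the two sets before testing, because your answer depends on who belongs in the non-alignable one. Pairwise chains omit regions that other pipelines align, however permissively you run liftOver. Perhaps half of your "lineage-specific" peaks could be alignable, which could distort any enrichment. That proportion is poorly established, so determine it for GATA3.

1. Rerun liftOver at minMatch 0.1.
2. Search an independently constructed multispecies alignment, such as Ensembl EPO, with the full peak list after reconciling assemblies. One base aligned to a mouse base is enough to count.
3. Put anything placed by either source in the alignable set, leaving only double failures in the other. Compare the calls peak by peak, as similar totals can conceal different misses.
4. Look for false placements by comparing coordinates where both succeed and checking neighboring genes for a sample of rescues.
5. For each family, compare repeat overlap between the sets with Fisher's exact test, correcting for multiple testing. Repeat with a stricter aligned-base requirement.

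Describe the remaining set as "not alignable by either method," since failed alignment does not prove lineage specificity.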